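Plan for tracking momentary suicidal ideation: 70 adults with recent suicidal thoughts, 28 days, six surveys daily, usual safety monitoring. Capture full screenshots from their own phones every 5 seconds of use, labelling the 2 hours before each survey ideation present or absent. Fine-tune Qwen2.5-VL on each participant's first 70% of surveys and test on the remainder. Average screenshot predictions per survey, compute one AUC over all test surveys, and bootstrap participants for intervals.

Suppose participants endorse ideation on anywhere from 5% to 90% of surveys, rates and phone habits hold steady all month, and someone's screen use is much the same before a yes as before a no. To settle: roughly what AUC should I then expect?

If someone's screens look the same before a yes and a no, my first thought is an AUC of 0.5. But what else differs between the surveys being compared? A pooled AUC compares every yes with every no, and with 70 participants about 99% of those pairs involve different people. The yeses come disproportionately from frequent endorsers, and the noes from infrequent ones.

Fine-tuning can learn each person's usual rate, directly in separate models, or through wallpapers, apps and contacts in a shared one. Would the chronological split cancel that? It wouldn't, because rates and habits persist into the test period. Averaging screenshots sharpens this personal score, and bootstrapping just puts an interval around the inflated result.

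To size it, I'll assume rates spread evenly from 5% to 90% and similar survey counts. The mean rate is 0.475, and two people differ by about 0.28 on average. Scoring by personal rate alone gives an AUC of 0.5 + 0.28/(4 × 0.475 × 0.525), or about 0.78.

So I'd expect roughly 0.75 to 0.80, somewhat less if rates cluster centrally, with no ability to track momentary ideation. I'd report within-person AUCs, which should average about 0.5, and compare the pooled result against a baseline using only each person's training rate.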